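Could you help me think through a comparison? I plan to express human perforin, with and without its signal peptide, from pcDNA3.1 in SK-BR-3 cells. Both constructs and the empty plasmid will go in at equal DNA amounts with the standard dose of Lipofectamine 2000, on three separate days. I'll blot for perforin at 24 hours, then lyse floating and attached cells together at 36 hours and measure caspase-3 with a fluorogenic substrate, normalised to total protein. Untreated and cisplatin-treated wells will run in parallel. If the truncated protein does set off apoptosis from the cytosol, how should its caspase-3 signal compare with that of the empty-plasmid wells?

Let's imagine that the blot shows perforin, cisplatin gives a strong signal and the untreated wells are quiet, yet we wrongly conclude that the truncated protein does nothing. Where could we have lost the effect?

The first place is dilution. Cisplatin reaches every cell, whereas the plasmid reaches only some, and a blot cannot tell us how many. Suppose, roughly, that 30% are transfected and a third of those have active caspase at harvest. That adds ten percentage points of apoptotic cells to a lipid-and-DNA background of perhaps five to ten, giving a two- to threefold signal. We would lose this if delivery fell to a few percent or lipid toxicity were severe. SK-BR-3 cells transfect reasonably well, and heavy toxicity would show in the empty-plasmid wells.

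The second place is timing. Cells that die early eventually rupture and leak caspase into the medium, which pelleting the floaters would not recover. To erase the signal, though, nearly all of them would have to finish dying well before 36 hours. Transient expression starts unevenly and continues over a couple of days, so cells should still be entering apoptosis when we harvest. Collecting the floaters retains much of that population.

Neither risk is likely to reverse the comparison. If cytosolic perforin triggers apoptosis, we should see higher caspase-3 activity per unit protein than with empty plasmid, roughly two- to threefold on these assumptions and quite possibly below cisplatin. Empty plasmid may itself exceed untreated cells, which makes it the right baseline.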